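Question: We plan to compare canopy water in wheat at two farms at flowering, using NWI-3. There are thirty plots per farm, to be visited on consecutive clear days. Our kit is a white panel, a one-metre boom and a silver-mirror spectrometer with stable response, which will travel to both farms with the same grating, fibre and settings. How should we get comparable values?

Best answer: Comparing sites means comparing two batches of readings, and anything peculiar to one batch's method stays out of its error bars. Lifespan researchers meet this when a drug convincingly seems to slow aging in one mouse cohort but not the next, probably in part because husbandry differs. With 970 nm indices, different mirrors or gratings can leave an offset after white referencing, making one farm look drier.

That requires the optics to differ between batches, and your one stable instrument goes to both farms unchanged. You need no cross-calibration. Take white references as usual, scan near noon from the same height, and calculate (R970 − R880)/(R970 + R880) per plot. Compare the farms directly, with plots as replicates, reading more negative values as more canopy water.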